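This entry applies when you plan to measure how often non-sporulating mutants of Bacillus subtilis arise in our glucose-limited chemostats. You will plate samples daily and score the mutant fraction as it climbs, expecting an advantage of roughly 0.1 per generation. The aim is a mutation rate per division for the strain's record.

An advantage of 0.1 matters: at that strength, Wright–Fisher overstates simulated chemostat mutation rates three- to fivefold despite getting fitness right.

1. Include parent, non-sporulators and other beneficial mutants, since all compete.
2. Set growth to g = rS/(S + k), with maximum r and half-saturation k, since glucose S limits division.
3. Use dx/dt = x(g − D) and dS/dt = D(S₀ − S) − Σxg/Y to link density x, dilution D, feed S₀ and yield Y.
4. Draw short-step Poisson divisions, washouts and mutations to capture chance.
5. Fit by simulation-based inference, and record this model's rate.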